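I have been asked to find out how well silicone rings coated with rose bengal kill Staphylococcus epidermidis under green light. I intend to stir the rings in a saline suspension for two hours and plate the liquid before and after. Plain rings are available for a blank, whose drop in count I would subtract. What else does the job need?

Plain rings may lose cells differently. Bare roughened acrylic loses about half of suspended E. coli in two dark hours, whereas ZnF16Pc-coated acrylic loses hardly any. If that comes from a coating preventing attachment, my rings could behave similarly, and subtracting the blank would erase real killing. I need both ring types, lit and dark, in triplicate, with each loss calculated as log10(start/end). Extra loss from lighting plain rings earns the dye no credit. If the dark losses differ, I will subtract the coated rings' dark loss and list the plain rings' loss separately.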